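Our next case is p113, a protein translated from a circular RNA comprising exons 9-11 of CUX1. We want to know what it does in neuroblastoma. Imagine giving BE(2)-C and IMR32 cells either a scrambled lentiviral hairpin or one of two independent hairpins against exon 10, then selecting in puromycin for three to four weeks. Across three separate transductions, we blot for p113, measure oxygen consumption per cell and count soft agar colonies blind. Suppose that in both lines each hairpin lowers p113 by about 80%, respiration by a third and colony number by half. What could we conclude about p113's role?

Let's draw the CUX1 gene and mark what our hairpins actually recognise. The circle forms when the end of exon 11 is joined back to the start of exon 9, so its only unique sequence is that junction. Exon 10 also sits in the linear messages for full-length p200 CUX1, which is cleaved to give p110, and for the Golgi protein CASP. Those messages reach the cytoplasm, where the hairpins can attack them too. With p113 down by 80%, we should expect substantial loss of these products as well.

Could that produce effects this large? CUX1 regulates proliferation and supports DNA repair, so weeks of depletion could plausibly halve colony number. Oxygen consumption per cell responds to cell size, mitochondrial content and ATP demand, all of which can shift when growth changes. If p113 did nothing at all, we could still see the same fainter band, lower respiration and fewer colonies.

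We might also worry about accidental targeting of unrelated genes, but two independent hairpins agreeing makes that unlikely. Their agreement cannot help with linear CUX1, because both target it, in both lines and in every transduction.

So we can conclude that exon 10-containing CUX1 transcripts support respiration and anchorage-independent growth in these cells, but we cannot assign either effect to p113. To do that, we would use hairpins spanning the exon 11 to exon 9 junction and confirm that linear CUX1 RNA, p200, p110 and CASP are unchanged. Then we would add back a hairpin-resistant circle at roughly native levels, alongside a version whose start codon is disabled. If the phenotypes persist with circle-specific knockdown and only the translatable circle rescues them, we have good evidence that the p113 protein is responsible.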